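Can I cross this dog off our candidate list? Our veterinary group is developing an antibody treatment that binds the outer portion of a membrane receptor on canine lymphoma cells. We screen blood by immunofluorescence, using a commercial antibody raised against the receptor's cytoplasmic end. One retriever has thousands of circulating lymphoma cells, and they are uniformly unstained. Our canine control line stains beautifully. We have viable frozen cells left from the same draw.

Keep him listed for now, and record "cytoplasmic epitope not detected." Splicing can alter a receptor's tail while preserving the outer site your treatment binds. A control line cannot reveal that, because its splicing may differ from his.

Thaw some cells and stain them unpermeabilized, preferably with an antibody sharing the treatment's epitope. Also amplify and sequence the transcript's tail-encoding region alongside your control. Surface staining plus altered splicing suggests a false negative, whereas two negative stains plus scarce transcript suggest low expression. Until tested, such splicing is only a possibility for your receptor.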